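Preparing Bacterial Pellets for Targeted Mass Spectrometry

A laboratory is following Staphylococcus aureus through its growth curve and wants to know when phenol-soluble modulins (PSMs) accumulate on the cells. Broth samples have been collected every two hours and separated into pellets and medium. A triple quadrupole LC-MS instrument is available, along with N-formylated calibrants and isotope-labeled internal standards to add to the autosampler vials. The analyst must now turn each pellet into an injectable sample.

Most analysts would begin by digesting the cells with lysostaphin, adding CHAPS and clearing the lysate. This releases more protein but can recover less PSM than washing unbroken cells, possibly because liberated proteins or lipids adsorb the peptides. A mass spectrometer cannot detect material discarded beforehand, and standards added to the vial cannot correct for it.

Keep the cells whole instead.

1. Vortex the pellet from 5 ml of culture in 300 µl of 6 M guanidine hydrochloride for 10 minutes.
2. Centrifuge at about 20,000g for 5 minutes and collect the supernatant.
3. Add the internal standards, then desalt by a procedure checked for PSM recovery.
4. Divide the measured mass by the culture volume represented in the injection, and account for cell density when comparing times.

On SDS-PAGE, the wash should show fewer bands than a lysate of equally many cells. Because the lysis loss is not widely characterized, compare both preparations on a split pellet to learn its size. Report extractable surface peptide, since neither extract establishes a cellular total.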